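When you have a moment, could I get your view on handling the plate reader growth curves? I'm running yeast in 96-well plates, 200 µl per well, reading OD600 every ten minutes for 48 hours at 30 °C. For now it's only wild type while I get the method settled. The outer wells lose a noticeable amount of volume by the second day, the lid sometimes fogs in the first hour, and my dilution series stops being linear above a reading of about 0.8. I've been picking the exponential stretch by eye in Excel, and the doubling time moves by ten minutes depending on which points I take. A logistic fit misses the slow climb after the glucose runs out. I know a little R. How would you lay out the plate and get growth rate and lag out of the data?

I'd use only the inner 60 wells and fit a sliding window to log OD. Fill the outer wells with water, keep six medium blanks, and scatter three or four replicates per strain. Prewarm the plate and lid, and set the top heater 1 to 2 °C warmer if possible to stop fogging. Start at a blanked reading near 0.02, from identically grown precultures, and shake between reads.

In R, subtract the blank, take natural logs, and fit lines over 13 points (two hours), using only readings between about 0.05 and 0.5. The steepest slope is your growth rate, and doubling time is ln(2) divided by that. The fit_easylinear function in growthrates does much the same. Expect roughly 90 minutes in YPD, and plot every fit to catch bubbles.

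Lag is where that line crosses the log of the starting OD. Calculate the starting value from your inoculum dilution, in plate reader units, because the earliest reads are the noisiest.

The slow climb is growth on ethanol, which a single logistic can't describe. If you need it, correct the high readings with your dilution series and fit it separately. Otherwise, stop at 24 hours, which also limits evaporation. Keep the settings fixed and take your error bars from three separate days.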